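When you build a filter around the ordinary case, its mistakes fall on the unusual ones. Ciliates cut segments out of their DNA during development, and cataloguing software accepts those explained by one clean deletion. Two segments lying almost together align as one, fail that test, and both vanish. To find them, you must revisit the rejects with a second model.

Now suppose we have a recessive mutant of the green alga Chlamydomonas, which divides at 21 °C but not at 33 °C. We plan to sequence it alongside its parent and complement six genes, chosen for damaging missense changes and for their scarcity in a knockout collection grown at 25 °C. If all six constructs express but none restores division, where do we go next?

Notice that we too have admitted just one model, so anything working differently is invisible. Our "one clean deletion" is an essential protein that heat inactivates. Our overlooked pair would be a gene that matters only in the heat, and we might wrongly decide that the mutation is noncoding.

In mammalian cells, complete loss of a gene dispensable at 37 °C can cause temperature sensitivity. For this alga, that is a suspicion to test. Put stops, frameshifts and splice variants back, and stop penalizing genes whose knockouts live at 25 °C. See which stage of division fails, and complement the genes that match it. Then knock out any rescuing gene in the parent, recovering clones at 21 °C. If heat creates the requirement, they should fail at 33 °C unless you restore the gene.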